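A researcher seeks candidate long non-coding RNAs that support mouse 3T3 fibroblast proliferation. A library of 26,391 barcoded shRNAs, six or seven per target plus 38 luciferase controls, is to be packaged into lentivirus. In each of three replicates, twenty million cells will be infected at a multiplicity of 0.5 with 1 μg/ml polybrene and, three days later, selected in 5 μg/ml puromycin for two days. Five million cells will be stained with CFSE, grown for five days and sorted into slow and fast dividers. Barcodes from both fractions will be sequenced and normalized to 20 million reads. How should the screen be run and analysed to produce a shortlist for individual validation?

If this shortlist failed despite well-behaved luciferase controls, where would I look? I'd first suspect that packaging, infection and selection had skewed the library. But a multiplicity of 0.5 infects about 39% of cells, giving roughly 300 per hairpin, and staining five million retains about 190. Both sorted fractions come from that same pool, so starting abundance cancels in their ratio. A target would vanish only if most of its six or seven hairpins became scarce, which should be uncommon. Strongly lethal knockdowns might drop out early, costing some candidates without creating false ones.

Off-target silencing is harder for the controls to see, since luciferase hairpins sample few seed sequences. Some individual hairpins will certainly slow growth this way, but several unrelated ones doing so for the same target is much less likely. Requiring agreement makes this manageable for a shortlist.

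I would therefore run the screen as planned, keeping the 3T3 cells subconfluent and sorting the brightest and dimmest CFSE tails, perhaps 10–20% each, with a few million cells per fraction and enough genomic DNA in the PCR to preserve that coverage. A pre-sort sample would identify poorly represented hairpins. After normalization, I'd filter low counts, calculate each hairpin's log ratio of slow to fast within each replicate, and rank targets against the luciferase and library-wide distributions. The shortlist should contain targets with at least two, preferably three, hairpins of different seeds consistently enriched in the slow, CFSE-bright fraction. Those then go forward to individual knockdown measurements and growth assays.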